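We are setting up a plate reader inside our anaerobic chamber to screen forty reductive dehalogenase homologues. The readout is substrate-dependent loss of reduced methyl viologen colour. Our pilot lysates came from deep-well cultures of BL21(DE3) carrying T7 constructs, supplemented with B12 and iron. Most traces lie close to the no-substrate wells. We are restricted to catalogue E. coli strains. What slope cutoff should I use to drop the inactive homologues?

A cutoff applied now could discard good enzymes that your cells failed to assemble. Rebuild a known active dehalogenase under trc in DH5α, a host that can beat BL21(DE3) severalfold and works without extra B12 transport. Then add pRSFDuet carrying btuCEDFB. Despite the absence of T7 polymerase, this high-copy helper may give about twice the cobalamin loading and activity. These gains are not established across homologues, so check both hosts with identical plasmids, alongside an empty-helper control. Compare blank-corrected slopes per amount of cells, confirm product formation, and rescreen in the better system.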